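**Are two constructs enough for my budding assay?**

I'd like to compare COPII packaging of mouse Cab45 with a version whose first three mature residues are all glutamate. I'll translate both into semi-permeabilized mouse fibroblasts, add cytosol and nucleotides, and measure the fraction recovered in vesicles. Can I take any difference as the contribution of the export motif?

Make two more constructs, with the acceptor asparagine next to the motif changed to glutamine in each, and use those as your default pair.

The reason is that Cab45 translated with semi-permeabilized human cells fails to acquire its glycan when the motif becomes three glutamates. The sequon is still there, and the signal peptide is still removed. If mouse membranes behave likewise, your original comparison would mix up the effects of motif and glycan. The mutation does disrupt SURF4 binding when neither protein has the sugar, so the matched pair remains a meaningful test.

Find out what your own membranes do, because reports from different groups are mixed and an acidic start sometimes leaves glycosylation intact. Take protease-protected material from your original two constructs and run it with and without PNGase F on a single long gel. Make sure wild type shifts. A matching shift means the mutant is glycosylated, whereas little or no shift, with the digested bands level, means it is cleaved and missing the glycan.

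If the shifts match, your two constructs are enough. Otherwise, do the budding with the glutamine pair.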